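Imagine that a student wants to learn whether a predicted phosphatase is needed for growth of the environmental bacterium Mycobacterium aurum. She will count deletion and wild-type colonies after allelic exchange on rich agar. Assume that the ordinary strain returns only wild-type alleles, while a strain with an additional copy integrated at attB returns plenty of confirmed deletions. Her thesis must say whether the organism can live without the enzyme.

**Would these counts justify calling the phosphatase essential?**

No. They show that her construct works, but failing to isolate a null does not show that it cannot grow. In the related M. smegmatis, a pdtaS deletion made with a spare copy grows almost normally after the spare is removed. She should test her own strain the same way.

**What experiment should she try?**

Starting with a clone whose only intact copy is at attB, she should introduce an empty attB vector with a different resistance marker. A parallel transformation receives an equal quantity of the same vector bearing the phosphatase gene, to show that replacement works in her species. She selects solely for the incoming resistance, waits for late colonies, and identifies those lacking the former resistance. PCR and Southern blot must confirm that putative nulls have no intact gene.

**How does she reach a verdict?**

She compares verified replacements per microgram. Failure of both vectors calls for troubleshooting or regulated depletion, and very scarce nulls call for sequencing to find suppressors. If only the gene-bearing vector succeeds, she writes that essentiality is supported. If both do about equally well, she writes that the enzyme is dispensable on rich agar.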